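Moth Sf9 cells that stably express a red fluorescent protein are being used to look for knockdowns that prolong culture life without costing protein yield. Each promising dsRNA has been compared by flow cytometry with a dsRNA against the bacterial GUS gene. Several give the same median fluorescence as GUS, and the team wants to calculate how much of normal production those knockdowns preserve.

Each reading is normal output multiplied by whatever fraction the treatment spares. That includes GUS dsRNA, which might suppress production through a chance match to a moth transcript. Therefore:

candidate/untreated = (candidate/GUS) × (GUS/untreated).

The team has measured only the first factor. If the second were 0.7, an apparently harmless knockdown would cost 30% of output.

Such bias is sparsely documented, so measure that factor in independent cultures, with untreated cells and another unrelated dsRNA alongside. If GUS alone falls short, apply the formula provisionally, then retest against the clean control.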